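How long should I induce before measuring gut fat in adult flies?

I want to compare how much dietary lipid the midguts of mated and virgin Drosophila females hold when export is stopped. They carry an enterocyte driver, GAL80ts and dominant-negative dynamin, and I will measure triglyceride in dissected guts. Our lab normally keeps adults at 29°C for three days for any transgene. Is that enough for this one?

Most people would keep the three days, expecting more time to trap more fat. In larvae, however, blocking dynamin loads the gut within 3 to 6 hours, and droplets are strongly reduced by 24, perhaps because uptake fails too. A late harvest could erase or reverse your effect.

Adult timing is not established, so stain both groups with Nile red at 0, 3, 6, 9, 12 and 24 hours alongside shifted driver-only controls. Harvest at the earliest strong loading, with 6 hours as your starting guess. If droplets are sparse, look earlier before going longer.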